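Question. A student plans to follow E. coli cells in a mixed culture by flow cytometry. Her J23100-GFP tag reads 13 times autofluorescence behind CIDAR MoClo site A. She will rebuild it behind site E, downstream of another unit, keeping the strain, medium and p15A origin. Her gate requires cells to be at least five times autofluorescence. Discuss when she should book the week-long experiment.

Model answer. A change in copy number is the obvious concern with a new plasmid, but the origin and host are unchanged.

More important is that a minimal promoter will be joined to different upstream DNA. A part's measured strength can belong partly to its junction, probably because polymerase makes contacts outside the core promoter. Identical parts then give unequal expression.

Here only a four-base scar need change, since J23100 is known to be about twelvefold weaker after E than after A. Only the signal above background falls, so she should expect 1 + (13 - 1)/12, or twice autofluorescence. Most tagged cells would miss the gate and appear to be absent.

She should book only after measuring the finished strain. The quickest route is to keep GFP behind A, provided that the other unit tolerates moving. Otherwise she must allow time for a spacer screen, as sequences designed to be neutral are unreliable. She should insert 36 random bases between E and the promoter, measure roughly two 96-well plates of clones against the original tag, and retest and sequence those that match. Once the final construct clears the gate, she can fix the date.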